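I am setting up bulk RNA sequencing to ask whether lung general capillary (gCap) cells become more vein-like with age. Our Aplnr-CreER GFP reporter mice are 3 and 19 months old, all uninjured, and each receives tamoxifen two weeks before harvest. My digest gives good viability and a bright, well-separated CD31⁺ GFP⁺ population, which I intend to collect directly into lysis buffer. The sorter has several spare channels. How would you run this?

Your question requires extra gates, because collecting more actual vein cells from old lungs would look just like capillaries becoming vein-like. Around 4% of Aplnr-CreER-labeled cells in tissue belong to veins and arteries, large ones included. Microscopy may miss the smallest branches, and purity after sorting is unmeasured. Gpihbp1 and Npr3 will not expose these cells, since labeled venules express both. Excluding CAR4, ACKR1, or P-selectin mainly removes cells that already lack GFP.

1. Define a parent population of live, single, CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ cells, and regard it as gCap-enriched.
2. Exclude cells staining for CD157, the product of the venous gene Bst1.
3. Select Kit-high cells to reduce arteriolar and remaining venular carryover. Both antibodies are candidates requiring validation, and Kit may vary gradually along a vessel.
4. Draw boundaries using fluorescence-minus-one controls. At both ages, pilot-sort the parent, the CD157⁻ Kit-high fraction, and the rejected fractions.
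5. Measure venous Slc6a2, Bst1, and Amigo2, arterial Gja5, and gCap Aplnr and Kit. Narrow the gates until contaminant transcripts stop declining or you have too few cells.
6. Judge success by depletion of markers you did not sort on. Bst1 should fall by design, and rerunning cells through the sorter only shows that they meet your gates. If you can, count the remaining contaminants in a single-cell pilot.
7. Take particular care with the old animals. Aged gCap cells can themselves upregulate Slc6a2 and Vwf, so those two transcripts alone do not prove contamination. Examine several other venous markers, and locate the expression in age-matched sections or single-cell profiles.

If separation fails, either report gCap-enriched Aplnr-lineage endothelium or, better for your question, sequence single cells and select gCap cells computationally. Should you later add an injury, validate again, because activated gCap cells keep GFP but can drop out of a Kit-high gate.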